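In a vessel of sewage sludge, a polymer's dissolved carbon dwindles over four weeks. A standard test credits the entire loss to hungry microbes. Yet their oxygen consumption can reveal a far smaller meal, probably because fragments simply stick to the sludge or glass.

Microscopists have similar trouble with certain fluorescent sensors of membrane voltage. Compartments inside the cell also glow at one of the two wavelengths used, probably because they are acidic, and that light skews a whole-cell reading. In each case, several things generate the signal and one receives the credit.

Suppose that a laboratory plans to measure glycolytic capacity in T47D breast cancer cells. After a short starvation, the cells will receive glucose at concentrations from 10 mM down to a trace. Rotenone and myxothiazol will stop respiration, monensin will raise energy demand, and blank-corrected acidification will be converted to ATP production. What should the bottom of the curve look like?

Theory says that it should approach zero. But a pH sensor is as indifferent to origins as a carbon analyser or a camera. Any nonglycolytic signal will be booked as ATP, just as stranded fragments are booked as food, and the cells could seem remarkably capable on almost no sugar.

Another breast cancer line, MCF7, shows about 15–18% of its glucose capacity under these drugs when given no sugar, despite standard corrections. Nobody knows why, and in T47D such a floor is only a suspicion.

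To settle it, include wells fed only glutamine or only pyruvate, matching starvation, injections and timing. Report their apparent capacity as a fraction of the full-glucose value. Unlike glowing compartments, this background can't be cropped out, and it may change when glucose is present. Plot the curve with and without it, and trust the features that appear in both.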